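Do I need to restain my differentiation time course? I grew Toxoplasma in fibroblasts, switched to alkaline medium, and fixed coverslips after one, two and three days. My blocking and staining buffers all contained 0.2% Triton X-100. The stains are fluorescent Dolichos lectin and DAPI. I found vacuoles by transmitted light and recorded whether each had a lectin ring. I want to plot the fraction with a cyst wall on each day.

Your existing slides will do. Keeping detergent in the buffers becomes a problem when you are locating a membrane-associated protein such as GRA5, which can be washed off the cyst edge and seem to have moved, especially in mature cysts. You are scoring only lectin binding to the wall, and Triton gives the lectin the access it needs at these early ages.

Divide the number of ringed vacuoles by the number examined each day, using the same threshold for a positive ring throughout, and plot the fractions as you planned.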